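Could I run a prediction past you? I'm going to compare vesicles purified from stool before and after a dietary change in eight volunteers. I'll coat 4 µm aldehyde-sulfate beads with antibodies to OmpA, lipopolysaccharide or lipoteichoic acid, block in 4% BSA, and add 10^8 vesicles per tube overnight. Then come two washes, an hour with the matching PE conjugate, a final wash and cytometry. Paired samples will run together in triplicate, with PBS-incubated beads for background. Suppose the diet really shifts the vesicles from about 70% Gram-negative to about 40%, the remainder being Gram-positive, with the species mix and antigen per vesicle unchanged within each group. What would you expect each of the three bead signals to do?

Each bead captures vesicles carrying its target, and the PE antibody then labels the remaining copies of that antigen on them. So, after subtracting the PBS background, fluorescence should follow the number of matching vesicles captured. Since you add a fixed total, the Gram-negative input goes from 7 × 10^7 to 4 × 10^7 per tube, and the Gram-positive input from 3 × 10^7 to 6 × 10^7.

I do wonder whether the beads could fill up overnight. A 4 µm bead has about 50 µm² of surface, enough for very roughly a few thousand 100 nm vesicles. You haven't given the bead number, but a typical 10^5 or so would offer room for a few hundred million. Only some of your vesicles will match a given antibody, and capture is incomplete, so I wouldn't expect saturation to hide the shift at that sort of ratio.

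The antibodies won't recognise every species equally, but with the species mix and antigen per vesicle unchanged within each group, that cancels in the paired comparison.

So I'd expect the OmpA and lipopolysaccharide signals both to fall, to roughly 0.6 of their starting values, and the lipoteichoic acid signal to rise, roughly doubling. Those changes would be somewhat smaller if binding isn't quite linear. Read each marker against its own pre-diet value, since brightness differs between antibodies.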